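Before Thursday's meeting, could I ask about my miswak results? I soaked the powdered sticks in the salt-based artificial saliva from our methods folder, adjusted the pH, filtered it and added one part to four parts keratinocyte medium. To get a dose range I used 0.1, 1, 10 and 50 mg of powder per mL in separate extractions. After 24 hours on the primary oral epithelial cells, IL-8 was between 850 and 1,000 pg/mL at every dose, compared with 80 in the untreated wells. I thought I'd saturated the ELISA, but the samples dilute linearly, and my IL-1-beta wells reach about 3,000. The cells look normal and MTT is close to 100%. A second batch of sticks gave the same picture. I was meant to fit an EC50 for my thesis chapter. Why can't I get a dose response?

The likeliest reason is that the artificial saliva is driving the IL-8. Every dose contains 20% saliva, while your untreated wells presumably have none, and a flat response across a 500-fold range of powder points to something the doses share. Even salt-only saliva can raise IL-8 this much in primary oral epithelial monolayers without affecting MTT. The mechanism is unclear, so don't count on adjusting calcium or osmolality to fix it. Your dilution and IL-1-beta checks already rule out an assay ceiling.

One plate should settle it, with 24 hours of exposure and a day for the ELISA. Alongside untreated and IL-1-beta wells, run these in triplicate:

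1. Test fresh saliva at 1, 2.5, 5, 10 and 20%, since even 5% may be active. If 20% gives around 900 pg/mL, you have your explanation. Use the highest percentage that leaves IL-8 within the normal spread of untreated wells, or extract directly into medium. If you need more saliva than that allows, 3D oral tissue seems less prone to this IL-8 rise, though it needs its own blanks.
2. Test your existing saliva stock at 20%. If only the old stock is active, suspect microbial contamination or a preparation error and replace it.
3. Take fresh saliva through the soaking, pH adjustment and filtration without powder. If it becomes active only after processing, pre-rinse the filters and check the vessels and pH probe for carryover.
4. Dilute one 50 mg/mL extract in tenfold steps down to 0.001 mg/mL, keeping saliva constant. If all the blanks are quiet, this tests the less likely possibility that miswak's effect has already plateaued at your lowest dose.

For the eventual curve, serially dilute one stock, since separate extractions needn't yield proportionally more material. Use about eight concentrations at a constant saliva percentage with a matched vehicle control, ideally in three donors, and report final concentrations in the well (currently 0.02 to 10 mg/mL of powder equivalent). Judge miswak against that control, and check that IL-1-beta still gives a clear response in the same vehicle.

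Don't fit an EC50 to these data. On Thursday, you can say that IL-8 rose about elevenfold regardless of dose, that you suspect the vehicle, and that these controls will test it. If miswak adds nothing above a quiet blank, there is no EC50 to find in that range, and that is still a sound thesis result.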